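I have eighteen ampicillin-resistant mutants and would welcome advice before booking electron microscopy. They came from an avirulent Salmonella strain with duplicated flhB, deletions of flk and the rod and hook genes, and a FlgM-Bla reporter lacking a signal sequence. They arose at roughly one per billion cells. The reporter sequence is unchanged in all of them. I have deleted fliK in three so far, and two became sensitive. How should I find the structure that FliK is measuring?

Duplicating flhB removed your commonest mutants, leaving two rare classes that need no structure. Postpone the microscopy and delete fliP in all eighteen. Wherever resistance survives, sequence secY, since prl mutations let Sec export an intact signal-less reporter. That could explain roughly half, though the fraction is poorly established.

For the others, sequence the original isolates' fliQ, fliP and fliR, then check that restoring flk or deleting fliK each abolishes resistance. Your two FliK-dependent mutants may simply have impaired pores, which probably delay FliK long enough to flip FlhB.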